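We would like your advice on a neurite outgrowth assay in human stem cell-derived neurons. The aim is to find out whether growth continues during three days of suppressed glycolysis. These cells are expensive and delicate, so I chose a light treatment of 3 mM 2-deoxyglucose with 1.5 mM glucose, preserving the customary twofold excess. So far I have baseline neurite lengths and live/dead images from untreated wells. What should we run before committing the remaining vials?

Run a survival pilot that includes much more of both sugars. Your light treatment could be the harshest option: in cultured neurons, lowering glucose and inhibitor together can increase death even though the twofold excess is preserved.

First, expose cells to 10, 5 and 1.5 mM glucose alone for three days. This reveals any harm from low glucose itself, although passing this test does not establish safety with inhibitor.

In parallel, pair those concentrations with 20, 10 and 3 mM 2-deoxyglucose, respectively. Prepare matching wells with mannitol in its place. Calculate the share of Hoechst-stained nuclei that take up propidium iodide, and compare matched wells across independent differentiations.

Take forward a mixture that adds no death, follow it through day four, and check that it lowers NADH/NAD+ at around two hours. If survival is poor, try raising glucose, since further dilution could worsen it.

This guidance rests on limited evidence from mouse hippocampal cultures. For human neurons, 10/20 mM is only a starting candidate until your pilot supports it.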